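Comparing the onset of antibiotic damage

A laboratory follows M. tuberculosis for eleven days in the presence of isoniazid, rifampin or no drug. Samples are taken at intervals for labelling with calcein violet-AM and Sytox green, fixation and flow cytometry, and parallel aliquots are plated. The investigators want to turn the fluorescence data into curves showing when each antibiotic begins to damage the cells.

The usual analysis sets quadrants on unstained cells and normalises everything to day zero, excusing a starting value of 60–70% live as a processing loss. This builds an error of some 25–30 percentage points into the baseline. Calcein enters efficiently and both labels tolerate formaldehyde, so exponential cultures should begin near 90–95% calcein-only and 0–5% Sytox-only.

Reliable curves require consistent preparation. Combine 100 µl of dilute culture with 0.2 µM final Sytox and 0.5 µl of calcein violet-AM, freshly dissolved at one vial per 25 µl DMSO. Incubate for one hour at 37°C away from light, sediment at about 2,900 × g for two minutes, and fix for 30 minutes in buffered 4% formaldehyde. Removal from containment requires locally validated inactivation. Record calcein using 405 nm excitation and a 450/50 filter, and Sytox using 488 nm and 530/40.

Next, establish the regions. The double-negative gate should contain over 95% of unstained cells, which also supply the calcein threshold. Crucially, the live polygon's Sytox limit must surround the whole live cluster of dual-stained, untreated cells. Dual-stained, heat-killed cells mark the dead region, and the remaining upper area is double-positive. Verify spillover with single stains and recovery with 0, 25, 50, 75 and 100% killed mixtures.

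Plot each treatment against an untreated culture of the same age. Age alone can reduce the calcein-only share to around 60% by day eleven, chiefly through double-positive cells, and comparison with day zero would credit that decline to the drug.

Expect Sytox entry within two to four days for cell-wall inhibitors, but allow seven to eleven for intracellular targets. Killing must be judged from the plates, since rifampin-treated cells can retain calcein without regrowing. These benchmarks derive from chemostat-grown H37Rv in one laboratory and should be checked with local controls.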